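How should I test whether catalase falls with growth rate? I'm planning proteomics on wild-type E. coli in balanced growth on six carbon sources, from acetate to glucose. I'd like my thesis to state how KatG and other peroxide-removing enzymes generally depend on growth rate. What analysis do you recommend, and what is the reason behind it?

Regress ln(copy fraction) on growth rate in your data, then separately in independent steady-state datasets, covering as many conditions as possible. Compare each enzyme's slopes.

The reason is that roughly a third to a half of E. coli genes, including nearly flat ones, have no consistent sign across datasets. That disagreement is established. Its cause is not: it could be measurement error or real differences between environments.

Where slopes agree, state the direction. Otherwise, print them all, identify any consensus as their weighted average, and call findings unique to your experiment unconfirmed.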